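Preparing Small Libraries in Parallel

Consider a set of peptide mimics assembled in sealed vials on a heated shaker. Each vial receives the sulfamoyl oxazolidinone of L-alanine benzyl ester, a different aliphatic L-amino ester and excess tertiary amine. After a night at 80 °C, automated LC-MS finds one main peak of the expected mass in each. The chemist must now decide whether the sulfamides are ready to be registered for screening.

A mass detector cannot settle this question, because diastereomers weigh the same and may coelute. Prolonged heating with base can scramble amino ester centres, probably by reversible proton removal. For independent inverted fractions p and q, the unwanted diastereomer amounts to p(1−q) + q(1−p). A tenth inverted at each centre therefore gives 18%.

Before registration, inspect carbon spectra for doubling and measure ratios by HPLC, validating the separation with references made from one partner's opposite enantiomer. Measurement is essential because the evidence is slender and covers only aspartate and glutamate derivatives.

Remake affected members with heat and base kept apart. The alanine ester hydrochloride, 2 M in acetonitrile, is heated without base with 3.3 equivalents of sulfuryl chloride for 24 hours at 60 °C, in a flask vented through a trap. Evaporation, ether extraction, filtration and concentration furnish the sulfamoyl chloride. Portions in ice-cold dichloromethane receive 1.1 equivalents of partner hydrochloride and, last, 1.3 to 2.1 equivalents of triethylamine. After 30 minutes at room temperature, the products are washed, chromatographed and measured again.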